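# BAC Aicda-cre with Rosa26-LacZ labels transitional T2 cells about as often as mature B cells, so the label alone does not identify memory

When sorting mouse memory B cells by Aicda-cre fate mapping, the obvious gate takes mature, non-germinal-center cells that carry the permanent label but lack the current-expression marker hCD2. However, labeling begins before B cells mature. In unimmunized, specific pathogen-free C57BL/6 mice aged 7–8 weeks, BAC Aicda-cre with Rosa26-LacZ labels splenic transitional T2 cells about as often as mature B cells, at just under one in ten. Immature B cells express Aicda weakly, at a level that hCD2 staining misses.

Cells labeled during development likely supply part of the labeled mature pool, and possibly most of it in young mice. If so, excluding CD93⁺ transitional cells still leaves their labeled naive descendants. That origin isn't established, as activation by commensal or self antigens could also supply many labeled cells.

Rosa26-tdRFP also gives many labeled hCD2⁻ B cells, but recombination depends on the target. With the same driver, floxed Tcfe2a recombines efficiently in germinal centers but undetectably in immature B cells, and Rosa26-EYFP misses most germinal center cells. In old mice, labeled hCD2⁻ cells are more frequent and enriched for mutations, though mostly IgM⁺IgD⁺. Don't assume that background is either the same or absent with other ages, housing, immunization, or knock-in or tamoxifen-inducible drivers.

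1. Results differ between labs, so check about three unimmunized mice of your own driver, reporter and age, setting the reporter gate with a Cre-negative littermate. Measure the labeled fractions of germinal center cells, splenic CD93⁺ T2 cells (b) and mature, hCD2⁻, non-germinal-center B cells (f). The ratio b/f is a rough, unvalidated estimate of the developmental share.

2. If transitional labeling is substantial, first try using mature reporter⁺hCD2⁻ cells only as a parent gate. Within it, require IgG or IgA, or, for IgM⁺ cells outside the marginal zone gate, CD73, CD80 or PD-L2. This sort's purity and its loss of true memory cells aren't established.

3. To assess enrichment, you can sequence the JH4 intron and compare mutations per base with those of unlabeled and reporter⁺hCD2⁺ cells. This does not measure purity, since even current expressers can be mostly unmutated.

4. Decide whether the label can stand alone. The usual gate remains reasonable when transitional labeling is near zero and germinal center cells label well. When transitional labeling approaches mature labeling, require independent evidence of memory, even at the cost of losing some true memory cells.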